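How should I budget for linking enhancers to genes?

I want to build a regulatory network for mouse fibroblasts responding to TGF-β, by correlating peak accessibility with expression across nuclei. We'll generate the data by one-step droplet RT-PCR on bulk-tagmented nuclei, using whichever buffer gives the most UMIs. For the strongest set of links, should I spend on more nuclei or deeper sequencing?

**Top answer**

Settle the buffer first, because each link needs signal at both ends. Selecting on UMIs will favor 4 mM MgCl₂ over 2 mM, and that reduces the fraction of ATAC reads in peaks (FRiP). A longer RT does too. At a given depth, your peak counts get sparser and real correlations become harder to detect.

Take the 4 mM, but supplement the master mix ahead of encapsulation with 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter, all as final droplet concentrations. Give RT 90 minutes at 42°C. In mouse fibroblasts, this keeps the higher RNA yield with FRiP nearly as good as at 2 mM. That is known for one droplet platform, so confirm it on any other. Leftover Tn5 and free adapters are the suspected cause of the loss, but the fix doesn't depend on that being right.

Pilot this mix and inspect both FRiP and UMIs per nucleus. Then sequence until new unique molecules taper off, and spend the remainder on nuclei from independent cultures.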